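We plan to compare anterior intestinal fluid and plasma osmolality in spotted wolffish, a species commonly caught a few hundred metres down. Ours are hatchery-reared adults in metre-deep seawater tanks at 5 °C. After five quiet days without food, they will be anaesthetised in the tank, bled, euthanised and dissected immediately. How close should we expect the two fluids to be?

Best answer: Most people would ask about a meal adding solutes, but your five-day fast addresses that.

Immediate dissection of a deep-water species also raises the question of how it reached you, because fetching a specimen can alter its contents. Fish reeled up from depth probably have seawater forced into the gut. Their anterior fluid can be salty, low in magnesium and about 100 mOsm/kg above plasma, so resting estimates require recovery at habitat temperature.

That depends on being dragged through the water, though, and yours have grown up in tanks and make no ascent. Expect the two osmolalities to be nearly equal, as is usual in resting marine bony fish. Go ahead with immediate sampling, spin out the solids, and compare each fluid with that fish's plasma.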